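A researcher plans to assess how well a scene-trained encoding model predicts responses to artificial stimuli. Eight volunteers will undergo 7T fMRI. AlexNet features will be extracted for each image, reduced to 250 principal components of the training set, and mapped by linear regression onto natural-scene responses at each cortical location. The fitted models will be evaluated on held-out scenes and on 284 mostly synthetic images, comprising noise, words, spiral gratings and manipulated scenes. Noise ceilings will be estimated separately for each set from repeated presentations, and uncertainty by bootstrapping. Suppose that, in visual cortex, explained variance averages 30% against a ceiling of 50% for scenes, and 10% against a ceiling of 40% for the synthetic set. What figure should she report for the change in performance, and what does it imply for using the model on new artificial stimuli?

I first need both scores on the same footing. Scenes reach 30/50, or 60% of explainable variance, while the synthetic set reaches 10/40, or 25%. The separate ceilings account for the difference in measurement reliability.

What else does each processing step do? Resizing images for AlexNet can blur fine gratings, noise and small letters. That could affect the finest stimuli, but it is unlikely to explain a loss of more than half across this varied set.

The principal components also do more than compress, because they favour directions that vary among scenes and may discard ones that distinguish spirals or words. That could contribute appreciably. However, the projection is part of the model being assessed, and every new stimulus will pass through it. Information lost there is a real failure of this model to generalize. It would only mislead me if I blamed AlexNet's full feature set.

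I would report a fall from 60% to 25% of explainable variance, which is 35 percentage points or about 58% in relative terms, with its bootstrap interval. The model retains some predictive power, but its scene accuracy substantially overstates its performance on artificial stimuli like these, and she should validate it on any new class before relying on it.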